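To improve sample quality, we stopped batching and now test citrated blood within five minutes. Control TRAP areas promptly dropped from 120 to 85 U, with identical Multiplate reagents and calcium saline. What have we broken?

Probably nothing is broken. Batching was giving your blood the rest it needs with calcium saline. That diluent raises TRAP responses in citrated blood that has stood for 30 minutes, but can lower them in the first minutes after venepuncture. An immediate drop with unchanged reagents fits that well.

Keep the tubes capped and still at room temperature, and test in a fixed window, say 30 to 60 minutes after the draw, with two hours as the outer limit. Avoid ice, rockers and the heating block while they wait, and invert gently just before pipetting. Then use the usual 300 µL blood with 300 µL warm calcium saline, three minutes of incubation and six minutes of recording with 32 µM TRAP. That keeps the real benefit of your change, which is a consistent sample age.

If you need TRAP results at five minutes, use plain 154 mM NaCl, which seems to give its full response straight away, though probably a little below your old 120. It needs its own reference range and may behave differently in patients. Existing clinical cutoffs still require their validated conditions, and ADP needs the rest with either diluent.

To confirm it, take blood from three donors and test each in both diluents at 5, 15, 30, 60 and 120 minutes with the same TRAP aliquot, keeping each donor's channels fixed. If the calcium areas start below the plain saline ones, then climb towards 120 and level off, you have your explanation, and the plateau defines your working window. Have the instrument and reagents ready well before the first draw, so that their warming cannot mimic the effect.

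If rested blood still gives 85, look at what else changed with the workflow. Testing on demand may mean the diluent has not reached 37 °C, so prewarm it. One TRAP vial may now sit out all day or be thawed repeatedly, so compare it with a fresh one and move to single-use aliquots. If both are fine, check tube filling and mixing, run the electronic control and try another lot of test cells.

Flag the results collected at five minutes and keep them separate from your earlier data and reference range, since they could be mistaken for platelet inhibition. I wouldn't apply a correction factor, because the effect may differ between donors. Repeat any that matter, and record draw and test times from now on.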